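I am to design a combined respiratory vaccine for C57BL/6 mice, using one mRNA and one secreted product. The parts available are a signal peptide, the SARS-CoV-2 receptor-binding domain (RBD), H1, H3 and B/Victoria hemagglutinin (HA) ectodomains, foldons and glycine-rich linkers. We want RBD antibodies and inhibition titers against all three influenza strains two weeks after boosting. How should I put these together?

A parts list makes these look interchangeable, but joining them leaves only one antigen with a free N-terminus. Any domain that depends on having one will be handicapped elsewhere in the chain.

That is probably why B HA does badly behind other antigens, though the explanation is untested and the evidence covers one strain. If I led with the RBD because it is small, I could lose B potency and some H3 potency too, even with foldons and long linkers around B.

So B HA goes directly after the signal peptide, followed by H3 and H1, with the RBD at the C-terminus. Each of the three junctions gets a foldon between glycine-rich linkers, with about 37 residues after it as my default. I will confirm full-length secretion, then compare titers for every strain against B–H3–H1 to check that the appended RBD has cost nothing detectable.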